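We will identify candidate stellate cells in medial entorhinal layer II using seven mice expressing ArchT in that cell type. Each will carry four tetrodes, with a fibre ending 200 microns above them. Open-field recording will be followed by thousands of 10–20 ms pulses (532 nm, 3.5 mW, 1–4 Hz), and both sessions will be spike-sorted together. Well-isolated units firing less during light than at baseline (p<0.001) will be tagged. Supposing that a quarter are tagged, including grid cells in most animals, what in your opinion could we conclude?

Optical tagging is most familiar with excitatory opsins, where a prompt, precisely timed spike identifies the expressing cell. Tagging by suppression relies on different properties: the cell must fire enough for missing spikes to be noticed, and its firing must not depend heavily on moment-to-moment excitation from labelled neighbours.

The first requirement is reasonably met. As a rough example, 3,000 pulses of 15 ms give 45 seconds of illumination, during which a 2 Hz cell would normally fire 90 spikes. Strong suppression would easily pass the threshold. Very quiet or poorly illuminated cells will be missed, so an untagged unit is not necessarily non-stellate.

The second requirement would be doubtful in a circuit with dense recurrent excitation, where silencing one group withdraws drive from the rest. Layer II stellate cells, however, make relatively sparse excitatory connections locally and interact largely through fast-spiking interneurons. Briefly silencing them should tend to disinhibit neighbouring principal cells. Pulses of 10–20 ms also leave little time for suppression to return through the hippocampal loop. The likeliest false positives are interneurons that lose stellate drive, and these are generally recognisable by their narrow spikes and high rates. To overturn the grid-cell finding, indirect suppression would have to explain essentially all tagged grid cells across several animals, which is unlikely with this wiring. Suppression beginning within a few milliseconds would add reassurance.

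Heating is also a poor explanation, since average power is below 0.3 mW and small temperature changes would not produce sharp, pulse-locked silencing.

The reasonable conclusion is that the tagged principal cells are mostly ArchT-expressing stellate cells, and that stellate cells include grid cells. The quarter describes the tagging yield among recorded units, so it does not measure the anatomical abundance of stellate cells. Nor does the result imply that all stellate cells are grid cells, or that all grid cells are stellate.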